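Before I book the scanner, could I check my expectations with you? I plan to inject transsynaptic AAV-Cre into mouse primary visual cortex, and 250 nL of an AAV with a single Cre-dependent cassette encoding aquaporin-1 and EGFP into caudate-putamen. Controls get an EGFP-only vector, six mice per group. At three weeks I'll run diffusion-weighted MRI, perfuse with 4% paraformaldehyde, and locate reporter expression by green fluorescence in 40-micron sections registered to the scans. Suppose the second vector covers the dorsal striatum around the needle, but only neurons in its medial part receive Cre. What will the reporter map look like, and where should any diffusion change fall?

Let's draw two patches. One is the dorsal striatum reached by the reporter vector, and the other is the medial territory whose neurons receive Cre from visual cortex. The cassette switches on only in cells that have both, so we shade the overlap. Lateral neurons carry the vector but stay essentially dark, even beside the needle.

Could green mislead us about aquaporin-1? Both proteins come from one Cre-dependent cassette, so they should appear in the same cells. They may differ within a cell, since soluble EGFP fills the cytoplasm while aquaporin sits in membranes, but across a cell body and its dendrites that difference is about a voxel or less. To misplace the MRI signal, we would need whole populations making one protein without the other, which is unlikely. We may see green axons heading to the globus pallidus and substantia nigra, but we should read those as projections of the labelled cells.

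Could the needle track mimic a response? Injury can alter diffusion, but after 250 nL and three weeks it should be narrow, and the EGFP-only mice share it. It would have to be broader and consistently worse in the aquaporin group to imitate a medial patch.

So we expect green cell bodies in dorsomedial striatum, where Cre delivery and vector coverage overlap, with a similar map in controls given the Cre-dependent EGFP version. Aquaporin speeds water exchange across membranes, so that same patch should show a higher apparent diffusion coefficient and a darker diffusion-weighted signal than in controls, with lateral striatum unchanged. The size of the change will depend on the fraction of cells expressing, and its edges will be blurred by the voxels. We should use a long diffusion time, roughly 100 ms or more, so that water has time to meet membranes.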